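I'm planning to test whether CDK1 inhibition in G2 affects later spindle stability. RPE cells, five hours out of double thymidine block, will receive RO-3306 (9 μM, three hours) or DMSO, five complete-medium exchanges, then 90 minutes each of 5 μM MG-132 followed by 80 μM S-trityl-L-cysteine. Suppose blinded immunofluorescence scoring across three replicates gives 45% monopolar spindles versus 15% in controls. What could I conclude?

Let's put the clock on the board. RO-3306 covers hours 5 to 8 after release, MG-132 runs to 9.5, and Eg5 inhibition runs to 11. Cells released from RO-3306 typically enter mitosis within roughly half an hour and need another 20 to 30 minutes to build a spindle, so 90 minutes should suffice.

Could leftover inhibitor act during mitosis? If we generously leave a tenth of the medium at each exchange, five exchanges take 9 μM to about 0.1 nM, against cellular effects at roughly micromolar levels. Cells will retain some briefly, but binding is reversible and they have 90 minutes to equilibrate with a vastly larger volume before the challenge. We'd need thousands of times the calculated residue, so carryover is unlikely.

Next, cells entering mitosis after S-trityl-L-cysteine arrives will be monopolar without ever collapsing. To turn 15% into 45%, extra latecomers would have to make up about 35% of the treated mitotic cells. But RO-3306 queues cells at the end of G2 and releases them early in the MG-132 window, while controls keep trickling in. We'd expect latecomers to weigh at least as heavily in controls. A coverslip fixed just before the challenge would check that the bipolar wave has arrived.

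We can conclude that transient RO-3306 treatment in G2 triples later monopolarity under Eg5 inhibition, a rise of 30 percentage points. The likeliest reading is that G2 CDK1 inhibition, including the delay it imposes, leaves spindles more dependent on Eg5 to stay bipolar.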